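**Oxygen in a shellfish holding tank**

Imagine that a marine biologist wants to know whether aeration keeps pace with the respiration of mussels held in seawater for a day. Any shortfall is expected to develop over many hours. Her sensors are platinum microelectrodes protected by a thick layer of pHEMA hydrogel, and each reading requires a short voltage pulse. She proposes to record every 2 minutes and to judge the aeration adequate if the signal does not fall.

The current from a pulsed oxygen electrode depends on how often it has been pulsed as well as on the oxygen present. In air-saturated buffer, platinum microelectrodes under thick pHEMA gain roughly two thirds in signal over a day of 2-minute readings. Growth on that scale would conceal a substantial oxygen decline. The effect is established in protein-free phosphate-buffered saline (PBS), so in tank water the biologist should allow for drift in either direction.

The main precaution is to choose the longest interval the question permits. Hourly reading gives about a twentyfold reduction in drift in buffer, and it readily resolves a decline lasting many hours.

The sensors are first soaked in PBS for a day or more. Each reading uses a 20-second step to −0.5 V against Ag/AgCl, with current averaged over the final 5 seconds. Protein fouling is a separate problem and lowers sensitivity even with hourly reading.

She should therefore record the tank hourly, measure air-saturated PBS before and afterwards, and report that net sensitivity change alongside the oxygen curve.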